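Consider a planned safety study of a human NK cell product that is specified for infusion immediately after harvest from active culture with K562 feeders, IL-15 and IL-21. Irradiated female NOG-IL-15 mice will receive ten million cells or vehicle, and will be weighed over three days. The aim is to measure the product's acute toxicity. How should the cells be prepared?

The difference in weight change between the groups reflects the cells in the state in which they were injected. Freshly stimulated cells cause transient weight loss in these mice, to a degree that depends on the donor. When that is a nuisance, a wash and 2–4 cytokine-free days prevent it, although labs' results vary and a local check is needed.

This product is given fresh, so any such loss belongs in the measurement, and resting would remove the state under test. Keep the cytokines until harvest, and monitor closely at 24–48 hours with humane endpoints in place.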